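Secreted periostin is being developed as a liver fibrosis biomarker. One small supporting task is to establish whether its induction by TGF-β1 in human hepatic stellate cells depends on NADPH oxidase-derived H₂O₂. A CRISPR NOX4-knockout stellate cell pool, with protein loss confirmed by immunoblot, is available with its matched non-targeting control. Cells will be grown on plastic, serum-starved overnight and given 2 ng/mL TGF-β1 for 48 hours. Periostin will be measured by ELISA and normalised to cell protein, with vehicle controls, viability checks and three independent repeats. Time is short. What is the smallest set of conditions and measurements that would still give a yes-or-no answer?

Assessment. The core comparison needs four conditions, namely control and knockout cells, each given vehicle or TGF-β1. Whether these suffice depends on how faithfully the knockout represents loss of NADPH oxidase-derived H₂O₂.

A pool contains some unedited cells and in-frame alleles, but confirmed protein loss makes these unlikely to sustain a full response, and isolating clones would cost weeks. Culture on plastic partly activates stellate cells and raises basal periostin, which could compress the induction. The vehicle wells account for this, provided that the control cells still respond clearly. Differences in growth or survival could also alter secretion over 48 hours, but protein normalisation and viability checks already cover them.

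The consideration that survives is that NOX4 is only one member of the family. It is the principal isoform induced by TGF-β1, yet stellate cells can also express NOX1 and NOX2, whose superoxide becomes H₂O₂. Could those enzymes keep the knockout supplied even if TGF-β1 no longer raised its peroxide? A steady supply might be enough to permit induction, so the amount produced matters as well as the change on stimulation.

Whether this happens is beyond inference from the design, and the experimental record is small and mixed between laboratories. Stellate cells lacking NOX4 can lose the induced rise yet have higher basal H₂O₂, and keep activating until NOX1 is also silenced. NOX1 expression may stay flat while its partner p22phox increases, so checking isoform expression would not exclude the risk.

The smallest useful design is the four conditions with the planned periostin measurements and repeats, plus a 24-hour Amplex Red reading compared across genotypes as absolute H₂O₂ per milligram of protein per hour. If controls induce periostin and the knockout does not, the answer is yes. If induction survives a clear fall in absolute output, the evidence favours no. If induction and substantial output both remain, I would add NOX1 siRNA to the knockout, answering yes if both then drop.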